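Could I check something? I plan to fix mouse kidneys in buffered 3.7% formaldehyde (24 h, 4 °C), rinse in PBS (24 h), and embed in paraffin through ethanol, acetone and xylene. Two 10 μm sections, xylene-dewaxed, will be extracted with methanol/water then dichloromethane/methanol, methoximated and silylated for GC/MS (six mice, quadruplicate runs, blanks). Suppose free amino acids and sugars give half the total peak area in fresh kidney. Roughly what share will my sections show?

I'll start with what would hold these molecules in the tissue. Formaldehyde crosslinks proteins, but it leaves membranes leaky and does not anchor most small metabolites. Free sugars and amino acids can therefore diffuse out during fixation and rinsing. Is there enough time? With a diffusion distance of about 2 mm and a rough tissue diffusion coefficient of a few millionths of a square centimetre per second, I get several hours. Your kidneys spend 48 hours in aqueous baths, followed by ethanol, so I would expect most of that pool to be gone before embedding. Formaldehyde also reacts with amino groups, removing some of the remainder from their usual peaks.

But you asked about a share, so I have to consider the denominator. Could everything else fall equally, leaving the proportion near half? Ethanol, acetone and xylene certainly strip out much of the lipid. However, some lipid stays associated with the fixed tissue and can yield fatty acid peaks, while residual wax, phosphate from the PBS and reagent background all add area. Two thin sections contain little material, so these contributions matter. If I keep 2% of the sugars and amino acids and 30% of everything else, purely as an illustration, the share becomes about 6%. Staying near half would require similar retention of both pools, which seems unlikely. Blanks can reveal background, but they cannot show what was washed away.

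My rough expectation is therefore a few percent, probably under 10%, with many sugars and amino acids near or below detection and the profile dominated by fatty acids, other poorly water-soluble compounds and background. The exact figure needs measuring. If these metabolites are your target, I would snap-freeze part of each kidney and extract it directly. If you must use paraffin, I would shorten the rinse, include frozen and paraffin-only comparisons, and analyse the spent fixative and PBS to locate the losses.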